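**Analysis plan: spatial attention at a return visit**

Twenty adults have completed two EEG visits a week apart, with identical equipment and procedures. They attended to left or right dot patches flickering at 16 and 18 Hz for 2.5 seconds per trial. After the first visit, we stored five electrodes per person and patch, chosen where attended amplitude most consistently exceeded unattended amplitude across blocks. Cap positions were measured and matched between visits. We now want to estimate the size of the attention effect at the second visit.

**Electrodes.** We will average over the stored sets. Restricting analysis is risky when sites are picked for their large responses, because contralateral peaks can miss an ipsilateral attention effect. That situation would require a scalp-wide cluster permutation test. Our sites were picked for the attention difference, in separate recordings of the same people doing the same task, so an ordinary region analysis is appropriate.

**Measurement.** Only second-visit trials will enter the estimate, since selection inflates the first-visit values. After removing the initial 0.5 seconds, we will detrend and Fourier transform the remaining two seconds, which contain whole cycles of both tags. Evoked amplitude will be |mean(F)|, where F denotes one condition's single-trial complex coefficients at the tag. Amplitudes will then be averaged within each stored set.

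**Inference.** For each patch, we will calculate (attended − unattended)/(attended + unattended), report its mean and confidence interval, and test it against zero across participants, with Holm correction for two patches. No electrodes will be reselected after we see the second-visit maps.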